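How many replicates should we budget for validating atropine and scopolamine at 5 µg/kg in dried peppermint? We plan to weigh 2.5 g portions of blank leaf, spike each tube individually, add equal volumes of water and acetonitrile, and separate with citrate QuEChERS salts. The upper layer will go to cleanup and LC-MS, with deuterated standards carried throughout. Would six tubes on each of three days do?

Most people would worry about patchy contamination inflating the scatter, but spiking each tube individually removes that concern.

I would look instead at your keeping only one of two layers. A compound that favours the rejected side is depleted in every replicate, and averaging cannot bring it back. Something similar happens when lipid vesicles are made in droplets surrounded by oil: certain lipids are preferentially lost, possibly to the oil, and the product misrepresents the starting mixture.

Your lower layer is water near pH 5, where both alkaloids are almost entirely protonated. That is probably why adding water markedly weakens their signals in spiked tea, for which acetonitrile alone is the better starting point. For peppermint this is only a suspicion, but you could spend three days concluding that your instrument is too insensitive.

Run a pilot first. Shake 2.5 g with 20 mL of acetonitrile for 30 minutes, with and without water, then add 1.6 g of salts. For each version, spike some blanks before extraction and others afterward. The ratio of their raw areas gives absolute recovery. Don't choose by corrected recoveries, which can approach 100% despite heavy losses. Then spend your eighteen tubes on the dry extraction, unless the pilot supports hydration.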